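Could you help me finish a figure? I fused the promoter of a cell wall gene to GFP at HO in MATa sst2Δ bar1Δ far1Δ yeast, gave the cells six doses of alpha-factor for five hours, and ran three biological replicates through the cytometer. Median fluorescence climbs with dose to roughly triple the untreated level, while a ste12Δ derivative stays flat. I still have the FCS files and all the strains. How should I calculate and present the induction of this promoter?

A cell's brightness reflects both its promoter's activity and its general accumulation of protein, and pheromone increases the latter. Sensitized strains can gain three- to fourfold in reporter whatever the promoter. That gain also follows dose, needs Ste12, and survives FAR1 deletion, so your tripling may involve no specific induction.

1. Integrate PGK1 and TDH3 promoter fusions to the same GFP at HO in your background. Repeat the titration with these and a GFP-free strain, keeping shmoos inside your gates.
2. Subtract dose-matched autofluorescence to get F, and calculate R = F(treated)/F(untreated).
3. Divide F by linear side scatter, a proxy for size and shape, and recalculate the ratio. Both controls should land near one. Otherwise, scatter is an inadequate correction.
4. Cross-check with R/B, where B is the controls' raw fold change at that dose, propagating replicate error from both terms.

Plot raw and corrected curves together. Corrected values near one mean no detectable specific regulation, and clear departures need mRNA confirmation. For now, claim only that fluorescence per cell increased.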